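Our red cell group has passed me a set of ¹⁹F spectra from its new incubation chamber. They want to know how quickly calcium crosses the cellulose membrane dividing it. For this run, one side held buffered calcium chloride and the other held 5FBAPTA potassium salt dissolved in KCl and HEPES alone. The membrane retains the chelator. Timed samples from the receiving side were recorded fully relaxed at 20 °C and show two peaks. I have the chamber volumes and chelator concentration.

The key step is to turn each spectrum into a bound fraction, f = B/(F + B), using the free area F at 0 ppm and the complex area B near 5.8 ppm.

Can I trust just two areas? With chelator inside red cells, I couldn't. Something like a third of the chelated calcium can go unseen there at 20 °C, apparently in a complex with protein. I would then wash and lyse the cells, measure at 37 °C, and add the broad signal around 7.3 ppm to the bound pool. But this receiving solution is just chelator, salt and buffer. It offers no protein to bind to, so the ordinary ratio holds and the existing spectra will do.

I'll multiply each fraction by the chelator concentration and receiving volume to get moles of captured calcium, allowing for the samples withdrawn. Then I'll subtract the initial amount and plot the gain against time. The early slope, while free chelator is still plentiful, is the transfer rate I'll send back.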